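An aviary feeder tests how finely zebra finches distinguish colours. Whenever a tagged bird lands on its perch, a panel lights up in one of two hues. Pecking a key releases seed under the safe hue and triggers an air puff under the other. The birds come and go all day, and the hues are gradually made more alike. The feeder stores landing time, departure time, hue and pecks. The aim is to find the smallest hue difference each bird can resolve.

The usual analysis treats each landing without a peck as a decision to withhold, but birds also touch down on their way elsewhere.

Suppose a share q of landings are feeding attempts, with peck probabilities a under the punished hue and b under the safe hue. The remainder produce no pecks. The recorded hit rate is then 1 − qa, and the false-alarm rate is 1 − qb. Writing z for the standard normal quantile, we obtain

d′ = z(1 − qa) − z(1 − qb).

As q falls, both rates approach one and d′ contracts. At q = 0.8, an unbiased bird's d′ of 1 reads as roughly 0.8, so it seems to need a larger hue difference.

We therefore want a subset with q near one, and time on the perch can supply it. Plot safe-hue perching times with and without pecks. Before computing d′, fix a boundary enclosing the narrow cluster of short, almost peckless landings. If no such cluster exists, leave the data alone. Otherwise drop every landing below that boundary under both hues, keep longer peckless stays, and find where d′ crosses 1.

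This derivation assumes that hue never causes a quick departure, yet birds may flee the punished colour. Compare the fractions dropped for each hue, and publish the all-landings threshold too.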